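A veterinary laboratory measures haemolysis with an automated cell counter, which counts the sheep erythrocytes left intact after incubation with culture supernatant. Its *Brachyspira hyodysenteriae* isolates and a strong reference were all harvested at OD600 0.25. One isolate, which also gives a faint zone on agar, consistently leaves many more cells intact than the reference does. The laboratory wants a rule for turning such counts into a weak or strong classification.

Surviving counts N reflect activity at harvest density d, giving lysis L(d) = 100 × (1 − N(sample)/N(broth control)). Define the gap as G(d) = L(reference, d) − L(isolate, d). Because strains' activities can rise differently with density, a large G(0.25) is compatible with G(0.55) being zero. Neither replicates nor agar zones supply that second value.

Therefore, measure both gaps using density-matched cultures, diluting if lysis saturates. Assign "weak" only when both clearly exceed control variation. A closed gap means strong capacity with density dependence. As 0.55 is unvalidated, sample later if activity keeps rising.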